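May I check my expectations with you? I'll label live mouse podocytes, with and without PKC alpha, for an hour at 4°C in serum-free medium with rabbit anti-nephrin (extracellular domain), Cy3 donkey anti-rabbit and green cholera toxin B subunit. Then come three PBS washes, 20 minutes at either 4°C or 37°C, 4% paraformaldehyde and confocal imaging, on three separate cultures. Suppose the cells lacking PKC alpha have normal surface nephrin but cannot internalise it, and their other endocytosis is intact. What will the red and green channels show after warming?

Let's start with what glows. Red reports the Cy3 secondary wherever it sits, and green reports toxin bound to the ganglioside GM1, which can enter cells independently of nephrin.

Could we get red vesicles without nephrin uptake? Free secondary could be swallowed with the medium, but we label at 4°C, when endocytosis is essentially stopped, and wash three times before warming. Nonspecific sticking would have to rival specific binding to mislead us, which is unlikely with a working antibody pair. We'd expect only faint background in a secondary-only well.

We should also allow for the antibodies cross-linking nephrin into surface patches, which can resemble vesicles in flat podocytes. That could make the red look spotty, but z-sections through the thicker cell body should separate surface from interior.

So after warming, we expect cells lacking PKC alpha to keep red at the surface, possibly in patches, while green moves into internal puncta and towards the perinuclear region, with little red accompanying it. Cells with PKC alpha should show both colours inside, probably partly overlapping, with some label remaining on the surface. At 4°C, both colours should stay at the surface in both cell types.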